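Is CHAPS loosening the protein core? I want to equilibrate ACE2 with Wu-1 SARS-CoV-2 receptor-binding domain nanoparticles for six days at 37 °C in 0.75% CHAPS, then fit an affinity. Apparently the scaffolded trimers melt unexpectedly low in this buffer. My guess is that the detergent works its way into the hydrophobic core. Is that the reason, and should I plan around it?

Plan around it, yes, but your mechanism remains a guess. There is a trimer of this type that melts at roughly 37 °C in 0.75% CHAPS, while the reported figure, apparently without CHAPS, is roughly 49 °C. That comparison doesn't isolate the detergent, as the preparation, technique or remaining buffer components could contribute. Other labs' results point both ways, and CHAPS actually raises the melting point of at least one protein.

The practical part is firm. In your buffer, the particles begin to lose receptor binding inside a week at 35–40 °C, which your fit could misread as weaker affinity. They keep both binding and size for four weeks at 22–27 °C or in the fridge.

To see what CHAPS does in your hands, divide one preparation between buffers with and without it. Heat both together from 20 to 95 °C, reading tryptophan fluorescence, and confirm that your incubation falls before the CHAPS transition starts. During equilibration, compare a particle-only control with stock kept at −70 °C, and cool further if its binding slips. Set up your six days at 24 °C.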